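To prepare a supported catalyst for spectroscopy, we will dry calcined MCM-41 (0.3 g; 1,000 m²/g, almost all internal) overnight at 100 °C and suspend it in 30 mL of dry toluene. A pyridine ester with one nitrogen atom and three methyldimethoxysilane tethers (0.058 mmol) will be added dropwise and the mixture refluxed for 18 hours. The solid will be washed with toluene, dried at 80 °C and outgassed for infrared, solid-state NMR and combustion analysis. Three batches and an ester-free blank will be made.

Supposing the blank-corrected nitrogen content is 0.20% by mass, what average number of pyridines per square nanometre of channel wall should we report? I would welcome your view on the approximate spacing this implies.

Let's start with the nitrogen. At 0.20% we have 0.143 mmol, or 8.6 × 10¹⁹ pyridines, per gram. Dividing by 10²¹ nm² per gram gives 0.086 per nm². We offered 0.19 mmol per gram of silica, so roughly 80% uptake is plausible.

Do our two "per grams" match? Combustion refers to grafted solid, whereas the area refers to bare silica, and the blank doesn't cancel that difference. The graft adds roughly 10% to the mass, nudging us to about 0.095, which barely changes the picture.

Could reflux collapse the channels and invalidate the area? That generally takes water or strong base. We have calcined silica, dry toluene and a little weakly basic pyridine, so substantial damage is unlikely.

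Could the molecules crowd near the pore mouths? Three tethers may anchor them before they diffuse far. That would shorten local distances, but it leaves the average over the whole wall unchanged.

We should report about 0.09 pyridines per nm², or one per 11 to 12 nm². The square root gives a nominal spacing of roughly 3.4 nm along the wall. This describes an even distribution, and actual nearest neighbours will often be closer.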